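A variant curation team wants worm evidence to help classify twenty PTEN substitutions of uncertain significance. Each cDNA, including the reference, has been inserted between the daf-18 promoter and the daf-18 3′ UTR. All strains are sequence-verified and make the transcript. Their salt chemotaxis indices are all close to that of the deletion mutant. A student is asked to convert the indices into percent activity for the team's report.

Question 1. Can these indices support activity scores?

They cannot, because scaling needs a clear gap between reference and null. With the native promoter and 3′ UTR, even functional PTEN can look inactive. Correct DNA and detectable RNA do not establish adequate protein, so none of these substitutions can yet be called damaging or harmless.

Question 2. What should the student build?

The student should first remake the reference, placing GFP::T2A, in-frame PTEN with a stop codon, and the unc-54 3′ UTR after the daf-18 promoter, with the selection cassette left downstream. This configuration can rescue at single copy. It should be reproduced completely, since the UTR's own effect has not been separated from the other changes.

Question 3. When can the report go ahead?

The new reference must first outperform a matched null by comfortably more than the variation among plates, with wild type tested that same day. The student can then rebuild all twenty substitutions identically and score them against the reference humanized strain. Inactive PTEN-G129E should fall near the null, confirming that the assay reflects PTEN activity.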